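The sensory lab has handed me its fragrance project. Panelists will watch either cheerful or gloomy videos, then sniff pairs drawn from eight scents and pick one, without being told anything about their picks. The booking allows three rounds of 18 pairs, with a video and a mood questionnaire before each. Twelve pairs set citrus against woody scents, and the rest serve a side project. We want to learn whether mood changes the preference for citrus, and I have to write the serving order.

Four citrus pairs per round would look tidy, but I will serve all twelve in round one and make that group comparison primary. Later videos may restore the reported mood while moving choices much less. An even split could therefore cost a third to a half of the effect and double or triple the panel I need. The side project can mostly wait, although its mood effects may be understated. The evidence is thin and may not carry over to smell, so I will check scent choices round by round in a pilot.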